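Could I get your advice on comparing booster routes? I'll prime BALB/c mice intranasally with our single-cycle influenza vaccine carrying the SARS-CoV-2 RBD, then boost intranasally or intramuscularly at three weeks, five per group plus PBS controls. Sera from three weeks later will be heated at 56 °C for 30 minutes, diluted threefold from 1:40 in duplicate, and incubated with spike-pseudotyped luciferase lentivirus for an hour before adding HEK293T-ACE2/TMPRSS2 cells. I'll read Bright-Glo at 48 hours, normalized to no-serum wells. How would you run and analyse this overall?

The lentivirus needs spike to enter those cells, so antibodies blocking RBD reduce luciferase. Could serum itself, or anti-influenza antibodies, do the same? Heating removes complement activity, starting at 1:40 limits nonspecific effects, and your PBS sera will show what remains. The pseudovirus has no influenza HA or NA for carrier antibodies to target. So I'd run it as planned.

Keep the virus input within the linear range, spread both groups across plates, and include cell-only wells and a known neutralizing antibody. Use about eight dilutions. Subtract cell-only background, normalize to no-serum wells, average duplicates and fit a four-parameter curve for each mouse's ID50. Report sera that never reach 50% inhibition as below 40, plotting them at 20, and dilute further any that stay above 50%.

Show individual titres and geometric means, then compare log ID50 between routes with Welch's t-test, reporting the fold difference and confidence interval. Use a rank test if several are below detection. Five mice per group should resolve large differences in serum neutralization, roughly fourfold depending on scatter.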